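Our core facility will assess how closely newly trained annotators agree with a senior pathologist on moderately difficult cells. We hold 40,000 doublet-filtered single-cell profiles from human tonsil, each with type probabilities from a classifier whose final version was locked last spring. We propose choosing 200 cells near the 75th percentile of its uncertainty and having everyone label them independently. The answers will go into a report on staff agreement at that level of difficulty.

**Rationale.** Selecting around a moderate uncertainty percentile causes trouble when the chosen cells become a classifier's training data. There it tends to do worse than random selection, and the better course is to remove artifacts separately and label the most uncertain cells. Here the classifier is locked, and the labels serve only to compare people. The band defines the cells we want to describe, so we will use it as proposed.

**Selection.** We will compute each cell's entropy as H = −Σ p log₂ p over its type probabilities and take the 200 cells ranked closest to the 75th percentile.

**Annotation.** Each participant will see the same marker displays in shuffled order, without access to the model's predictions or anyone else's answers.

**Analysis.** For each annotator, we will report percentage agreement with the pathologist and Cohen's kappa, with confidence intervals, and tabulate which types were confused. We will also list the types represented. Conclusions will apply to this band of model uncertainty and will not be presented as agreement across all tonsil cells.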